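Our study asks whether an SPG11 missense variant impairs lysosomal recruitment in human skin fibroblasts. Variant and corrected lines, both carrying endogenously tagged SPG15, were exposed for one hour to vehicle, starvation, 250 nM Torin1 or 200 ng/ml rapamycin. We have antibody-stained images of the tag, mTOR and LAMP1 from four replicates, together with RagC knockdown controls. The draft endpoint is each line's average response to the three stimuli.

We will replace the pooled endpoint, because its components may cancel. Starvation clears mTORC1 from lysosomes, while both drugs can hold it there. In HeLa cells, starvation recruits AP-5/SPG11/SPG15, but an hour of either inhibitor strips away even basal puncta. Averaging could therefore make a healthy line look unresponsive.

The primary endpoint will be the starvation response, compared between genotypes. Each drug will be analysed separately, with a predicted fall below vehicle. The HeLa imaging evidence is qualitative and may not transfer to fibroblasts, so we will establish the direction in the corrected line first.

We will verify that mTOR disperses during starvation and remains on LAMP1 compartments with the drugs, a distinction that substrate phosphorylation cannot make. Vehicle counts must exceed the RagC knockdown floor for a loss to be measurable. Using a common threshold and retaining cells without spots, we will divide mean puncta per treated cell by the vehicle mean within each line and replicate.

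Drug-induced loss alone will not count as a variant defect. Exclusion by trapped mTORC1 will be described as a hypothesis.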